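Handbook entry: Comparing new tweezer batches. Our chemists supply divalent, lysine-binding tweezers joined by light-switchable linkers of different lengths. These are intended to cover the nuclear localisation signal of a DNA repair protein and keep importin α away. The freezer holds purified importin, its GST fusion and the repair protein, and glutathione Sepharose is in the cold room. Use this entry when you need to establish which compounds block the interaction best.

1. Measure fluorescence anisotropy in solution. These tweezers can stick to Sepharose, so pull-downs may hide inhibitors and favour whichever compound stays free.
2. Preincubate 50 nM dye-labelled signal peptide with 20 µM compound or solvent. Tweezers go first because they may not displace a tight complex.
3. Titrate importin to saturation, keeping peptide and compound concentrations constant so that only importin varies.
4. Fit a quadratic binding curve, which allows for depletion.
5. Divide apparent KD by the solvent KD. Larger reproducible ratios mean stronger inhibition, but treat unresolved compounds as tied, since fine ranking is poorly established.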